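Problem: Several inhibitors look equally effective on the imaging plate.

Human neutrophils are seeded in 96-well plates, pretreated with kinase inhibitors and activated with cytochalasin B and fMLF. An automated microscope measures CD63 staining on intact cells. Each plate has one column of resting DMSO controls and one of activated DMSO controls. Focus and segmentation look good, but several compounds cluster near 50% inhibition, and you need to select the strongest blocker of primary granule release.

Likely cause: The images report a membrane protein that also travels on vesicles other than primary granules. About half the CD63 signal can persist when myeloperoxidase (MPO) secretion has stopped entirely, while inhibition of another pathway may lower both together. Your cluster could therefore contain both complete and partial blockers. Kinase disruption can also dim resting cells, which the shared control column scores as inhibition.

Remedy: Measure what leaves the cells, and give each compound a baseline.

1. Pilot the stimulus with an MPO ELISA. The signal may only double, so let its variability determine replication.
2. Plate resting and activated wells for every compound and DMSO, matching cell numbers and exposure times.
3. After activation, chill and centrifuge the plate. Collect the medium before staining or fixation, add protease inhibitors and store it at −80°C.
4. Assay MPO, starting around 1:30 to 1:50 and adjusting to fit the standard curve.
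5. Image unpermeabilized cells for viability, a neutrophil marker and CD63, recording intensity and percent positive. Reject toxic compounds, since dying cells spill MPO.
6. For each readout in each experiment, calculate percent inhibition as 100 × [1 − (compound activated − compound resting) / (DMSO activated − DMSO resting)].
7. Order compounds by mean MPO inhibition across at least three independent experiments, with CD63 listed alongside. Differences within noise are ties.

Follow-up: Report each compound's resting CD63 relative to DMSO and its fold rise on activation. If resting values differ, stain permeabilized cells for total CD63. Where images and ELISA conflict, base the release claim on MPO, preferably confirmed with elastase. If you switch to a particulate stimulus, check uptake too.

Evidence for the mismatch is narrow and supplies no correction factor. Brief drug treatment may also move baselines less than gene deletion does. Your paired wells will show how much either effect matters here.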